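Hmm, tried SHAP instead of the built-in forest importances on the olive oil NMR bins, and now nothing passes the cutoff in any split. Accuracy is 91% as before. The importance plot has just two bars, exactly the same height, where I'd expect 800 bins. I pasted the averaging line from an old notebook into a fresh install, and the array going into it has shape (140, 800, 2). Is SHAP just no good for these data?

SHAP is very likely fine, and your averaging line is collapsing the wrong axes. Older versions returned a list with one array per class, whereas newer ones return a single array of samples, features and classes. Your old line averages away the 800 bins and leaves the two classes. Their bars match because, in a binary forest, one class's SHAP values are the negatives of the other's.

1. Take one class and average over samples with `imp = np.abs(sv[:, :, 1]).mean(axis=0)`, where `sv` is your array. If you have an Explanation object, use its `.values`.

2. Add `assert imp.shape == (X.shape[1],)` so that any future change fails loudly, and pin your SHAP version.

3. Recompute the cutoff and rerun the selection. If it was a fixed number chosen for the built-in importances, reset it, because those sum to one and SHAP importances generally don't. Any saved SHAP arrays can be reused without refitting.

You should now get 800 values, with the leading bins broadly resembling your earlier ranking. Some reshuffling is normal, since neighbouring NMR bins often share a peak. If the ranking still looks odd, check that each sample's SHAP values plus the base value add up to its predicted probability for that class, and that the bin labels follow the training column order.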